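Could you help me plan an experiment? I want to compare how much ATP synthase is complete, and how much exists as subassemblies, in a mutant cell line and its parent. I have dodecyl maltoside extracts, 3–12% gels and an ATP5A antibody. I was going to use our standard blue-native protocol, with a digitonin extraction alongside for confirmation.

Make high-resolution clear-native PAGE your main assay. Both of your proposed preparations would meet Coomassie, which can strip F1 from Fo, so they could agree and still underestimate assembly.

Use no Coomassie anywhere. Load your extracts with glycerol and Ponceau S, and run them cold with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. After blotting, estimate assembly as the band near 610 kDa divided by the lane's entire ATP5A signal. Keep one blue-native run for comparison, and suspect any F1 that appears only there.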